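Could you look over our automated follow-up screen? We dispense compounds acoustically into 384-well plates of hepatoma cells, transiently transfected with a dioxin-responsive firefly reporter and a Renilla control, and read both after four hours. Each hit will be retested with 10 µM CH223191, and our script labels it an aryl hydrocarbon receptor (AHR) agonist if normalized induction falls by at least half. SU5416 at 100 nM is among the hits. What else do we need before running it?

Change the labeling rule first, because it will probably reject SU5416, a real AHR agonist. Expect its wells to be nearly as bright with antagonist as without. CH223191 is ligand-selective, and SU5416 is potent enough that 100 nM may be saturating, so a hundredfold excess guarantees little.

1. Dispense an antagonist series against each hit, and against 1 nM TCDD on every plate. If TCDD is not suppressed, fix the assay.
2. Dispense each hit's dose series with and without 10 µM antagonist, extending below its EC50. Suppression confined to low doses suggests competition, whereas little shift anywhere suggests selectivity.
3. Using firefly/Renilla ratios, have the script report (combination − antagonist alone) / (agonist alone − vehicle).
4. Label poorly blocked hits "unresolved" and retest them in AHR-deficient and receptor-restored cells. Let that comparison decide, with ARNT-deficient cells as confirmation.

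Reports of SU5416 resistance are sparse and not consistent across labs, so check it on a pilot plate before committing the whole hit list.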